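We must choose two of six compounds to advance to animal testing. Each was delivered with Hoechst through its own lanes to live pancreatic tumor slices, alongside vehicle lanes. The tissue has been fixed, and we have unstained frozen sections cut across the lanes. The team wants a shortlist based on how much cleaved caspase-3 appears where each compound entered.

Ranking requires each lane's response, which is stained area divided by tissue area in equal-sized strips, compared with vehicle. Placing those strips requires the original Hoechst pattern. That pattern can survive fixation and sectioning, but wetting can spread the dye to all nuclei, misplacing strips and distorting your shortlist.

It follows that you must image the sections dry, before any buffer or mountant. Then immunostain, align by edges and holes, and position the strips from the dry image. Spreading has only been observed qualitatively, so check a spare section before and after wetting.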